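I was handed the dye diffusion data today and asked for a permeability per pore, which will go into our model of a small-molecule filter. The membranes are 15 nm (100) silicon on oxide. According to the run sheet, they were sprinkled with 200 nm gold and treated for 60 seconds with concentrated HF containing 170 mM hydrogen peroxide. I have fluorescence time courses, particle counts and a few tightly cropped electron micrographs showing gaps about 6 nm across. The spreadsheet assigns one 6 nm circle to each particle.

These openings form wherever gold catalyzes the oxidation of silicon and HF removes it, so each one records its particle's path. In a thick wafer, an HF-rich bath sends that path downward. Here oxide lies 15 nm below, and 170 mM peroxide is probably enough to keep the gold cutting horizontally. A 6 nm gap could therefore belong to a slit a micrometer long, with about two hundred times the assumed area. I would badly overstate what one round pore passes.

I need SEM views spanning several micrometers before calculating anything. If they show slits, these fluxes cannot supply our number.

I would then request new membranes etched at 20 mM peroxide with HF still near 19 M. That means fresh water, 49% HF and 30% peroxide, 160:320:1 by volume, for a minute, with backside oxide covered. This acid can kill through skin, so we will use 10–20 µL drops and full HF precautions.

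Since the safe peroxide range is only roughly known, I will check a spare and halve the concentration if slits remain. Then I can count circular undercuts, size pores by TEM, repeat the diffusion run and divide by that count.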